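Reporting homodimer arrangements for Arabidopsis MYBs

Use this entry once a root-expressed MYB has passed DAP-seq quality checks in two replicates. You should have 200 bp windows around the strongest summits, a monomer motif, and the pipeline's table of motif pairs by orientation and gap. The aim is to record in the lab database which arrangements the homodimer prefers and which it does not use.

1. Mark empty overlapping or 0–1 bp arrangements as unresolved. One half may lose its resemblance to the monomer, concealing even the most frequent dimeric site.
2. Learn complete dimer matrices from long-insert SELEX with full-length protein. Leave both halves unconstrained so that new preferences can emerge.
3. Measure enrichment over shuffled peaks, then change the altered half's informative bases and rescan. Require a sharp drop, because the normal half alone can produce enrichment.
4. Repeat for every MYB before entering "absent," because well-validated examples are scarce and paralogs differ.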